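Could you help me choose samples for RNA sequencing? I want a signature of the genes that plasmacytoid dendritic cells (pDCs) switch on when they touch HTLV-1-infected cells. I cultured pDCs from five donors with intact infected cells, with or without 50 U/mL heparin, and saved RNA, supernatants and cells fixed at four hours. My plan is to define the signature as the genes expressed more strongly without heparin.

Check your contrast before sequencing, because it could run backward. Heparin can increase contacts and interferon here, probably by bridging pDCs to a surface matrix that shields its virions from competition.

Assay the saved supernatants for interferon. Image the fixed cells and compare conjugates / (conjugates + single pDCs + single infected cells) within donors. Evidence for enhancement is sparse, so let those measurements label your groups. Build the signature against a 0.4 µm transwell condition, adding the envelope's receptor-binding domain as an inhibition control. Any conclusion about transmission needs its own assay.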